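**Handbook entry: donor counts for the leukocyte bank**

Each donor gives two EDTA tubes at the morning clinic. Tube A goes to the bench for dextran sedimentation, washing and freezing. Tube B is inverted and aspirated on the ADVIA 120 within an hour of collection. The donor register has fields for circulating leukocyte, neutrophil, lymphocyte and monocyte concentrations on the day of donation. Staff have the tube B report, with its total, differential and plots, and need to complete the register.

Use the automated count and differential from tube B as reported, after the usual quality checks.

The ADVIA 120 differential becomes unreliable when cells have been through dextran sedimentation or density separation. Those procedures make neutrophils release myeloperoxidase, so some stain weakly and are counted as monocytes. Such suspensions need a baso-channel total and a differential from a cytospin or flow cytometry. Tube B, however, reaches the analyser as fresh, unprocessed blood, and the register asks about circulating cells. Nothing done to tube A can affect that reading.

1. Match the donor identifier and collection time to the report. This confirms that the result belongs to the right person and the right visit.
2. Confirm that the day's controls passed and that the tube was properly filled, mixed and free of clots. Clots and settled cells distort counts on any analyser.
3. Review the flags and plots, and request a blood film only if the laboratory's normal criteria call for one. Fresh blood is the material the instrument was designed for, so no additional confirmation is needed.
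4. Copy the total leukocyte concentration and the differential into the register, with units. The peroxidase classification is appropriate here because these neutrophils have undergone no isolation.
5. Where an absolute count is needed, multiply the total by the relevant fraction. For example, 7.0 × 10⁹ leukocytes per litre with 58% neutrophils gives about 4.1 × 10⁹ neutrophils per litre. Apply no correction to the monocytes, since there is no isolation shift to correct.
6. Label the entry as a whole-blood automated result and save the plots. The label tells later users that these figures describe the donor's circulation, and the plots provide a baseline for anyone who examines the banked preparation.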